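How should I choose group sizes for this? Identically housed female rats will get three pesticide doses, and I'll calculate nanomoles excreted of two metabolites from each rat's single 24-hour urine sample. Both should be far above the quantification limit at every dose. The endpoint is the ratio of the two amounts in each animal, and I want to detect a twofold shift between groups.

Best answer: Non-detects are the standard worry, but your expected levels leave ample room. A subtler issue is scaling by a noisy measurement when the design has left little for it to correct, which can increase scatter. Converting 24-hour rat urine concentrations to amounts can weaken dose relationships, probably for that reason.

To do harm, though, the volume error must survive into the endpoint. Your two amounts come from the same sample, so the same volume appears above and below the line and cancels exactly. Each amount may be noisier, but their ratio is unchanged.

Go ahead with amounts. Estimate the between-rat standard deviation of the log ratio, and run an ordinary power calculation for a difference of log 2, allowing for your planned comparisons. Volume error calls for no extra animals.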